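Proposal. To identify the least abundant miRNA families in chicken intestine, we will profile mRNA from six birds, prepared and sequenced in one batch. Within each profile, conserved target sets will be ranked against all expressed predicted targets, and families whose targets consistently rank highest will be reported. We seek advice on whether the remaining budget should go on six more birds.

Review. Batch differences are the customary objection, but these samples will be processed together. My concern is the use of replication to sharpen a proxy where it may have stopped tracking its subject. Below some level a repressor probably leaves no measurable trace, whereas the fixed traits of its targets recur in every individual.

Each bird carries essentially the same genes, so twelve could agree closely on the highest sets without those miRNAs being the rarest. That agreement would be mistaken for validation.

In mice and humans, lowered targets suggest an abundant miRNA, yet raised targets signal no detectable scarcity beyond unshifted ones. They tend to have long, GC-poor 3′UTRs and may reflect gene properties. I suspect this holds in chicken, so spend the money on small-RNA sequencing of the first six birds. Compare each shifted group separately with the unshifted group for miRNA level, 3′UTR length and GC content, and identify scarce families from the direct measurements.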